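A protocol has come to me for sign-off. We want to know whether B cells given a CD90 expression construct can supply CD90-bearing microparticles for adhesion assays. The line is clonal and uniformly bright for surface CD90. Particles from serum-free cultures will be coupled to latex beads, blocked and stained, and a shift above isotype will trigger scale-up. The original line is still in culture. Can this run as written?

The first worry would normally be patchy expression, but the clone is uniformly bright.

I'm less comfortable that success is defined by the difference between two separate binding reagents. That only measures the target if both stick equally to everything else in the sample, and nothing guarantees it. Any extra affinity for the surrounding material gets counted as the thing we hoped to find.

For us, the surrounding material is particle membrane and latex. Anti-CD90 could produce a shift even if all the CD90 stayed on the cells. We'd scale up particles without it, then perhaps read a failed adhesion assay as evidence that CD90 doesn't matter.

So I'll amend the protocol. Microparticles lacking CD90 can stain above isotype and particle-free controls, and I need to see what our antibody does on them. I'll confirm that the original line is negative, add a second negative cell type, and prepare their particles exactly like the clone's. Equal amounts will get the same filtered, titrated antibody.

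I'll also stain blocked beads with no particles, because labs disagree about whether blocking is enough. If I can't get those clean, I'll try staining and washing before coupling, keeping the negative particles regardless. I'll approve scale-up only if the clone's particles consistently exceed the negatives by more than those vary between preparations, with immunogold electron microscopy to check a narrow margin.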